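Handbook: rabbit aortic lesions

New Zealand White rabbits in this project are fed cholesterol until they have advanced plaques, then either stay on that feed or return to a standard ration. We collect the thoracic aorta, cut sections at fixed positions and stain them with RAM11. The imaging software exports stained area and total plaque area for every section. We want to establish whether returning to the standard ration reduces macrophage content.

Compare the stained percentage of plaque area between the diets in the usual way. Extra staining would be needed if the readout were Mac-2 (galectin-3), which labels a portion of macrophages that dwindles in advanced disease and recovers after cholesterol withdrawal. That shift can disguise a loss of cells. These sections were stained with RAM11, a broad rabbit macrophage marker that also picks up the galectin-3-negative cells, so the existing measurement suits the question.

1. Inspect the control slides and confirm that one threshold was used throughout, because uneven background distorts area measurements.
2. Check the plaque outlines while the slides are still coded, so that expectations cannot influence the boundaries.
3. Divide RAM11-positive area by plaque area and multiply by 100, which allows for differences in lesion size.
4. Average the sections from each rabbit, since the animal is the experimental unit.
5. Give the difference between diets with a confidence interval to show its precision, and describe it as macrophage content assessed by RAM11.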